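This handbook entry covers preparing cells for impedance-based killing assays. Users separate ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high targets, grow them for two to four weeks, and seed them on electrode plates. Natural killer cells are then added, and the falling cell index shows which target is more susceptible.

1. Start above 99.5% purity, so that each trace represents one population.
2. **Expand both targets attached, in complete medium with serum.** Use DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, which can preserve both for roughly a month. Avoid mammosphere medium, because attached stem-like cells generate CD24-high epithelial cells in it within a fortnight and the non-stem targets die.
3. Passage according to measured growth, because no best schedule is known.
4. Compare CD44/CD24 staining with parental cells weekly and before adding effectors, because impedance cannot identify which cells are dying. Epithelial islands in stem-like flasks call for a medium check.
5. Verify function by plating 5,000 cells per ultralow-attachment 96-well plate well, dissociating on day seven and replating. Only stem-like targets should re-form proper spheres.
6. Pilot any new line or medium for 14 days, scoring both fractions for survival, markers and shape, because support for this recipe is limited and experience differs between laboratories.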